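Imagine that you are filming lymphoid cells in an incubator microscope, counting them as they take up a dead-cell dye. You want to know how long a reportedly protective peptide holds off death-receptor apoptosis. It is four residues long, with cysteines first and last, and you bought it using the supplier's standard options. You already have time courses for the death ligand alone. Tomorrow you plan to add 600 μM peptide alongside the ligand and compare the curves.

Before you book the microscope, read the synthesis certificate. Ac- and -NH2 tell you that the ends are capped, whereas H- and -OH tell you that they are free. Standard options usually give you free ends. Now read the original methods, because authors often shorten a capped peptide to its bare sequence.

Why should you care? The capped molecule can protect while the uncapped one severely damages cells. With free ends at this dose, expect dye uptake even without ligand, and little or no rescue. Your two curves could not separate that injury from the death you meant to study, however many frames you collected.

So obtain the acetylated, amidated version, reduce it, and first film cells with peptide alone from about 10 to 600 μM. Match the medium, density, duration and reductant carryover. Put the uncapped batch alongside, since its toxicity is poorly documented and the threshold is unknown. Finish with an ATP reading, because cells that exclude dye may still be failing. Challenge cells only at doses that preserve roughly 90% viability or better.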